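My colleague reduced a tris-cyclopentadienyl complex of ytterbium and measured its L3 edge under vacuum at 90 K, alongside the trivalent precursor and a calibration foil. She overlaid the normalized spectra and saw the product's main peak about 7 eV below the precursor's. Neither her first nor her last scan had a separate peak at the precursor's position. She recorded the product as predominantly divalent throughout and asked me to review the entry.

An L3 white line, the main absorption peak, comes from promoting a 2p electron into empty 5d levels, and its energy depends on how the other electrons screen the core. An added 4f electron screens strongly and lowers the peak by 7–8 eV. An added 5d electron usually lowers it by 1 eV or less.

Peak position therefore becomes a weak test for 4fⁿ5d¹ complexes, such as those of Ho(II) or Gd(II) in this ligand family. For them, one takes the second derivative and checks for loss of the precursor's minimum 2–3 eV below the white line.

This sample contains ytterbium, whose divalent ion is 4f¹⁴5d⁰. The electron enters the 4f shell, the two oxidation states give well-separated peaks, and her overlay is the right analysis. Yb(II) also keeps the rising-edge shoulder, so its loss would be the wrong thing to demand.

Appreciable oxidation would produce a peak 7–8 eV above the divalent one. She looked there in both early and late scans and found none. Her entry can stand as written.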